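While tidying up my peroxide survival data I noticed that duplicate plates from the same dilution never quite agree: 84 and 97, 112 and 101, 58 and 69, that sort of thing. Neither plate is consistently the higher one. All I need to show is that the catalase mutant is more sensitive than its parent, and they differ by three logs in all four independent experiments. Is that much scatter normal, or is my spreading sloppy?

That scatter is normal, and nothing here suggests sloppy spreading. Even with perfect technique, colony counts follow Poisson statistics, so the standard deviation is about the square root of the count. A plate averaging 100 colonies varies by about 10, and the difference between two such plates has a standard deviation of about 14. Your pairs differ by 13, 11 and 11, just as expected.

A thousandfold difference in four independent experiments dwarfs that noise, so you have what you need. To write it up:

- Average the duplicates within each experiment, and treat the four experiments as your replicates.
- Calculate survival relative to each strain's untreated or time-zero count, and plot all four values on a log scale.
- If you need a test, use a paired t-test on log10 survival, provided the strains were run side by side.
- Show any samples with no colonies as below the detection limit.

There is no need to repeat anything or change your technique.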